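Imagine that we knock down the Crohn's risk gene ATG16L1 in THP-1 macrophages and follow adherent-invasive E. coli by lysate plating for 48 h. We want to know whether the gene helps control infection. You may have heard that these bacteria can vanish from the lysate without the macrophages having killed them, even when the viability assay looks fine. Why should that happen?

Some isolates get out of dying THP-1 cells alive. A metabolic assay averages over the well, and it can match the uninfected control while this goes on. The escapees meet gentamicin and never reach your plate. That probably explains some of a high releaser's decline, although poor survival inside could still explain most. Whether our knockdown changes exit is something we must measure.

So, during the sharpest fall, wash both cell lines twice with PBS and plate the final wash for carryover. Give them 1 mL of antibiotic-free RPMI for two hours. Spin down and plate the supernatant's bacteria, then plate a 1% Triton lysate of the same well. Calculate outside over outside plus inside.

Might they divide meanwhile? Turbidity cannot tell you at these densities. For each isolate, plate macrophage-free supernatant before and after two hours at 37 °C. If numbers rise, try twenty minutes, provided release is still measurable.

With intact monolayers and equally low release, we will compare survival as usual. If the line with fewer intracellular bacteria releases many, we will report that and withhold the claim of clearance.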